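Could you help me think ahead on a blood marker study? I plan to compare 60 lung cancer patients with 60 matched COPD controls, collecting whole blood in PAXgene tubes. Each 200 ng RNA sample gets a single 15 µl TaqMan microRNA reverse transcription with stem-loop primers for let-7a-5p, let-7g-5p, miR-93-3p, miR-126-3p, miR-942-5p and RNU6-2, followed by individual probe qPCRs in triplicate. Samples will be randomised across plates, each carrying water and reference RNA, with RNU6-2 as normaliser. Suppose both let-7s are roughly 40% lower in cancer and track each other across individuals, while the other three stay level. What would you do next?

Your shared reverse transcription could alter each assay's efficiency, but both groups get the same primers and RNA input, so a constant bias cancels. Competition would have to cost about 0.7 cycles selectively in cancer samples, which is unlikely with only six stem-loop primers. Cross-detection between let-7 relatives could inflate their correlation, but both are abundant in blood, so a few percent of cross-talk would contribute little and would not create a group difference.

Blood composition need not cancel. RNU6-2 comes mainly from leukocytes, while much whole-blood microRNA comes from red cells, so anaemia or leukocytosis could shift the ratios. However, a simple normaliser shift would lower all five microRNAs, and your three level markers argue against that. A change in a particular cell population remains possible, which would affect the explanation more than the measurement.

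I would treat this as a real, coordinated fall in whole-blood let-7 and move to an independent cohort with the assay and cut-off fixed. First, confirm that it persists when normalised to the three stable microRNAs and adjusted for haemoglobin and differential counts. Then assess how well it separates individual patients, treating the two let-7s as largely one signal. You can keep the pooled reaction.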